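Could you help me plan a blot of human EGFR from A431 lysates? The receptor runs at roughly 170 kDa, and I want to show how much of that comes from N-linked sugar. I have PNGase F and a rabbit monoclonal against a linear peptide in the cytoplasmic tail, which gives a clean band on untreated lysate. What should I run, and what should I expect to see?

Go ahead with the standard digest, and expect a sharper, readily detected band near the backbone mass of about 135 kDa.

PNGase F can cost you the signal when a monoclonal's epitope spans an occupied glycosylation site, since it changes that asparagine into aspartate. Your antibody binds the cytoplasmic tail. The receptor's N-glycans are all on its extracellular portion, so the enzyme leaves your epitope as it was.

1. Denature the lysate with SDS and reducing agent according to the supplier's instructions.
2. Add the reaction buffer and NP-40, which keeps SDS from inhibiting the enzyme.
3. Split the mixture, add PNGase F to one half and buffer to the other, and incubate both at 37 °C for an hour.
4. Run equal amounts side by side on a low-percentage gel, then transfer and probe as you normally do, with your usual loading control.

Subtract the digested band's apparent mass from that of the mock sample. Report the difference as an approximate N-glycan contribution, because glycoproteins migrate somewhat anomalously in SDS gels.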